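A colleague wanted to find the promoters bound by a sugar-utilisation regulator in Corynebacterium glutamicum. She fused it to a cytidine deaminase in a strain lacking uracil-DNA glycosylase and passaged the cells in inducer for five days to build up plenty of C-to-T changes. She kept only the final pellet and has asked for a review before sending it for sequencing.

Day five may be well past the best signal. Edits are inherited, but their frequency can peak early and then fall across promoters despite continued induction, probably because edited cells are outgrown. She should repeat the induction, freezing pellets at 12, 24, 48 and 72 hours. She should then Sanger sequence several strong and weak known targets, score each promoter's most edited base, and submit the pellet in which editing peaks. If she cannot run that pilot, 24 hours is the better guess, although that timing comes from Pseudomonas and may differ in her organism.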